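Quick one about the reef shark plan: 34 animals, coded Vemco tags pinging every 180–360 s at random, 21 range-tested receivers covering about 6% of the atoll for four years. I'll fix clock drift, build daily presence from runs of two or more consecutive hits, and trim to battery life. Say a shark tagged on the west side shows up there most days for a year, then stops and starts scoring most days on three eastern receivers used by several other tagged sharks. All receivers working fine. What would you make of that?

My first question is whether those eastern records could be phantoms, since several tagged sharks share the receivers and colliding signals occasionally decode as another ID. Coded tagging relies on transmissions being sparse and unsynchronized, and I think these qualify. With bursts of a few seconds every 270 seconds on average, five sharks in range together would have roughly a tenth of their transmissions overlap. Most collisions fail the error check and simply vanish. To fool the filter, the rare survivors would have to produce this particular ID twice running, on most days, across three receivers. Random delays make that very unlikely, and collisions wouldn't explain why the western detections stopped.

I also rely on the tag still being in the original shark. A shed tag wouldn't cross the atoll and keep moving among receivers. A predator could carry it east, but swallowed tags usually pass or are regurgitated within days to weeks, so that explanation fades as the eastern record lengthens. I'd glance at the sequence to confirm movement among the three receivers and intervals consistent with the tag's programming.

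I'd read this as a real shift in the shark's area of regular use, from west to east, after a year of western residency. With 6% coverage, I can't give its route, its full range or its reason for moving, and it may still visit unmonitored western reef. I'd keep the detections and date the move between the last western and first eastern runs.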